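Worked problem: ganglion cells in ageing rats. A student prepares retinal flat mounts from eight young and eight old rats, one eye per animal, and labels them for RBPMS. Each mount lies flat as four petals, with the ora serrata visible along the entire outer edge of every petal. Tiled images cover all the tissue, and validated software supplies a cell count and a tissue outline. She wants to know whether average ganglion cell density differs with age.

Divide each retina's count by its own tissue area, leaving out the gaps between petals.

Before doing so, it is worth asking whether the mounts represent the same anatomy. Ganglion cells are several times sparser at the edge of the rat retina than near its center. When dissection removes more of that edge from some specimens, their densities rise and their totals fall, and the comparison must be confined to a region around the optic disc that all of them retain.

Here, however, the ora serrata borders every petal. It is the natural limit of the retina, so no periphery has been lost. Each outline already encloses the same anatomical region, and cropping would only discard useful tissue.

The student should calculate one density per rat and compare the two sets of eight with Welch's t-test, giving the difference and its confidence interval. She should also report areas and total counts, because an older, larger retina can spread the same number of cells more thinly.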